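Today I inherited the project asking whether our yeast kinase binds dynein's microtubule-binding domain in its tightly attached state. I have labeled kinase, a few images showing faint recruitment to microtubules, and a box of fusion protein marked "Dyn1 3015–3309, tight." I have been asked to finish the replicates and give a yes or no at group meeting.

A quick "no" could mistake the wrong dynein conformation for an absent interaction. On seryl-tRNA synthetase (SRS), these boundaries behave as the weak 89:82 helix register, which replicates cannot fix.

I'll sequence the plasmid, then graft 3097–3220 directly onto SRS's own coiled coil and check for a microtubule Kd around 1 µM. If the kinase needs the stalk, I'll use 3019–3309 with a K3077C/A3250C disulfide, remembering to remove DTT from the kinase stock. Then I'll compare old and new constructs at equal microtubule occupancy.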